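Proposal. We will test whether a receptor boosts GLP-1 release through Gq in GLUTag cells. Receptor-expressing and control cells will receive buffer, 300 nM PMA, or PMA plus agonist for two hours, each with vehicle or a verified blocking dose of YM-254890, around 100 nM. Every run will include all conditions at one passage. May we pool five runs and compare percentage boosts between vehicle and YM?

Review. Drift with passage is the familiar objection, but each run carries its own comparisons. I looked longer at the use of an inhibitor on top of a background response, because losses from that background can be mistaken for losses from the pathway under study. Amyloid researchers meet this when an inhibitor of one assembly route also neutralises the products of another.

The error requires an inhibitor-sensitive background. Forskolin/IBMX provides one in GLUTag cells, where YM suppresses its effect and can create apparent Gq dependence. Your stimulus, however, is PMA, which acts downstream of Gq and whose response YM does not detectably reduce in this line.

Proceed with the proposed analysis, keeping values paired by run. A smaller boost under YM would support Gq involvement.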